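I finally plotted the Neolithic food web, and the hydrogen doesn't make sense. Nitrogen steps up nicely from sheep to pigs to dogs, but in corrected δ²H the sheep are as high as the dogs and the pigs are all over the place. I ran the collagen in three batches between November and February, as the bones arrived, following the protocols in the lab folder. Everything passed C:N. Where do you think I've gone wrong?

My best bet is a batch offset in the correction for exchangeable hydrogen, especially if the species arrived separately. Some collagen hydrogen swaps with laboratory moisture, which changes isotopically with the weather and season. Neither C:N nor nitrogen would reveal that.

First, replot δ²H coloured by batch, including any control collagen. If the pigs split by run, or the control moves with the sheep, you have your explanation. Then check that the folder's protocols agree on equilibration, drying and calculation, and whether the reactor packing changed. Look for an assumed exchange fraction too: the familiar 20% comes mostly from offline methods, while online equilibration under vacuum at 60°C for two hours can give nearer 6%. Labs differ on this, so measure your own. A spreadsheet error can be fixed retrospectively, but inconsistent drying usually needs a rerun.

The decisive test is to run four or five of each species together, covering all three batches in random order. Equilibrate paired aliquots with two waters about 1000‰ apart, so that even a small fraction is measurable, alongside collagen standards, then vacuum dry identically and transfer immediately to a purged autosampler. If each batch shifts uniformly, use those offsets to correct it. Otherwise, rerun everything together.

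If the pattern survives, it is probably real. Sheep take in evaporatively enriched leaf water, which can mask a trophic step, while pigs may have eaten anything from woodland forage to household scraps. Check for suckling juveniles and wild boar, and use cattle, if you have them, as a second herbivore baseline.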